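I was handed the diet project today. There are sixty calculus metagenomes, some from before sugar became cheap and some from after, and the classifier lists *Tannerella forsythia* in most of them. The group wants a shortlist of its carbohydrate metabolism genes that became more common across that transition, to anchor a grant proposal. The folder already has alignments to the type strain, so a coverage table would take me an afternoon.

Before I rank genes, I need to know that both periods contain the same organism. The classifier and aligner only offer the nearest name they know. Old calculus often carries *Candidatus* Tannerella abscondita, which aligns to *T. forsythia* while lacking hundreds of its genes, including prtH and forsylisin. That can mimic a gain of virulence, and it could hand me a false dietary signal too if my earlier samples hold more of it.

So I'll assemble and bin every sample on its own, keeping bins at least 50% complete and under 10% contaminated. I'll run dRep at 95% average nucleotide identity alongside isolates and metagenomic genomes from the whole genus, then check the groups against marker trees. After that I can remap to all cluster representatives at once and flag mixtures. Samples that won't assemble get provisional labels.

A gene makes my shortlist only if its frequency shifts within one species. I'll check absences against the reads and be wary of genes near 35% GC, which can drop out of ancient DNA altogether.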